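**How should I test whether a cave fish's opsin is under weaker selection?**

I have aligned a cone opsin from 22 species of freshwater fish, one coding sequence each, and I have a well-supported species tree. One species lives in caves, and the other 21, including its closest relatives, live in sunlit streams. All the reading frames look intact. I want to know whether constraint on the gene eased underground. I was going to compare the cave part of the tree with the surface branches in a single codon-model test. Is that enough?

**Best answer**

Go ahead with your single comparison, using RELAX with the cave branch as test and the surface branches as reference.

A single test can mislead when the test set contains several lineages. They must all share one selection intensity parameter, K, so one lineage can produce significant intensification while another in the same habitat is relaxed. In that situation you would test each major subclade separately. Your cave sample is one species on one terminal branch, so no lineages are being pooled and there is nothing to divide.

1. Inspect the codon alignment. Check for premature stops, frameshifts and, if you have genomic sequence, damaged splice sites. Verify anything you find against the reads and mask disrupted codons.
2. Label the cave branch as test, and explicitly label the surface branches as reference.
3. Run RELAX, which fits ω(test) = ω(reference)^K, where ω is dN/dS. It compares a model with K free against one with K = 1, using a likelihood ratio test with one degree of freedom.
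4. Report K with its p-value. A significant K below 1 indicates relaxation, and a significant K above 1 indicates intensification.
5. Compare the outcome with branch-model dN/dS. Weaker purifying selection should generally move the cave branch's ratio up towards 1. If the two analyses disagree, look at the alignment again.
6. If you want to claim that the effect is specific to this opsin, run related vision genes with the same labels and correct for multiple tests.

One branch may carry few substitutions, particularly if the cave was colonised recently, so treat a nonsignificant result as inconclusive. Also, significant relaxation would not show that the opsin has stopped working, because intact, expressed genes can be relaxed too. Within those limits, you can read the result just as you intended.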